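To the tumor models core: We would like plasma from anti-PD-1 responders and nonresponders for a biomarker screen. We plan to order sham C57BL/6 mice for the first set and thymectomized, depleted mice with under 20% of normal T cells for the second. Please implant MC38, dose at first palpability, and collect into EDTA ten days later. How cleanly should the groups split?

They may not split at all. Your order counts on a weakened host failing an undemanding test, and a reduced defense is often ample for a small threat. The remaining T cells can be enough for just-palpable MC38 to respond, so your "nonresponder" tubes could hold responder plasma.

Before banking anything, let us run both hosts with anti-PD-1 or isotype at several starting sizes, including 100–200 mm³. Experience with larger tumors varies among laboratories, and antibody alone may prove sufficient here.

If no size divides the hosts, we would pilot 12 Gy locally plus 4 mg/kg cisplatin at 100–150 mm³ in every arm, with antibody on days 2, 5 and 8. That can leave only the shams benefiting, though your markers would then describe blockade after chemoradiotherapy. Either way, keep the isotype arms and label samples by measured response.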